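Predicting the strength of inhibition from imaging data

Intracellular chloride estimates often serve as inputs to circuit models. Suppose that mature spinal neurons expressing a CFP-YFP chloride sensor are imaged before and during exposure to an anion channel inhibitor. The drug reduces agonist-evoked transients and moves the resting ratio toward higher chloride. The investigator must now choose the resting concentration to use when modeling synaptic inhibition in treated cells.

Such records arise because both chloride and protons quench YFP. Since an inhibitor seems unlikely to add chloride, acidification usually gets the blame. Yet an inhibitor may depolarize the cell, and at room temperature passive chloride tends toward

[Cl]in = [Cl]out × 10^(Vm/59),

where Vm is in millivolts. With 140 mM outside, moving from −70 to −60 mV shifts this level from about 9 to 13.5 mM. Unblocked pathways can supply the difference. Discarding a real increase would make the model overstate inhibition.

Begin with a steady baseline in tetrodotoxin and matched vehicle. Add the inhibitor alone, allow several minutes for settling, and report that shift separately. Measure transients from the new level.

The two most important experiments come next. First, repeat the treatment with gluconate replacing all but about 8 mM of external chloride. Loss of the rise favors influx, whereas persistence points to pH or optical interference. A pH indicator is a useful companion, because substitution can disturb pH. Second, record in current clamp with inhibitor, agonist and both. This reveals any drug-induced depolarization. If the agonist still reaches its usual voltage, weaker excitation cannot explain the smaller transient.

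Then obtain resting and chloride reversal potentials with gramicidin perforated patches. Passive entry requires Vm to be positive to reversal, a condition that immature or chloride-loaded neurons may not meet. See whether one minute of 20 mM potassium mimics the rise, bearing in mind that potassium also slows extrusion by KCC2. Finally, score baseline, peak and recovery separately for several inhibitors, as none is specific.

If the results support influx, give the model the higher concentration and the measured voltage. Evidence that depolarization causes such rises remains thin, so test the link by applying the drug at a clamped voltage. Values from cultures may not transfer to intact cord.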